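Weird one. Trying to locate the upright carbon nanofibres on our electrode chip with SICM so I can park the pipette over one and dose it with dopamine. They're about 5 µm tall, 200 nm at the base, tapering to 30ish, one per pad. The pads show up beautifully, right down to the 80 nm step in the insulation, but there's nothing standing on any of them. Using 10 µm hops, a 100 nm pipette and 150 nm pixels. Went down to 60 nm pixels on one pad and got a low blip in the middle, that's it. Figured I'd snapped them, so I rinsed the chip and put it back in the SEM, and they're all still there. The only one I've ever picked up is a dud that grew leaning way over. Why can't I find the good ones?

Most likely the pipette is sliding past them. SICM only stops when something obstructs current at the opening. Your fibres' walls are about 1° from vertical, almost parallel to the pipette, and a 30 nm tip barely obstructs a 100 nm aperture, so the pipette carries on down and records the pad. It may also brush the fibre on the way. Your dud shows because it presents its whole side, and the blip is probably the base of a good one. Your hops are ample, and finer pixels alone won't help.

To see them, tilt the pipette and its hopping axis, if your rig allows, so it approaches their sides. Try θ around 33° above the chip. Hops must exceed height/sin θ, about 9 µm here, so use 12 µm. Each fibre will look like a step with a shadow about 8 µm long, so correct the slope and rotate into chip coordinates before taking positions. The angle you need is uncertain, so test on a spare pad and check it by SEM afterwards.

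For dosing, you can also stay vertical and skip imaging the tip. Take the blip as your position, or use the fibre's offset from the pad edges in your SEM pictures. Check on two or three pads that these agree, then map only the edges of the pads you care about, to avoid brushing the fibres. Retract fully, move across, and park at the pad height plus that fibre's length plus about 1 µm. Remember to correct SEM lengths for tilt. Dopamine spreads over a micron in about a millisecond, so a sideways error of 200 nm hardly matters at that distance.

If the fibre is wired up, let it confirm your aim. Hold it at about +0.6 V against Ag/AgCl, deliver dopamine while scanning at constant height above the tip, and centre on the peak oxidation current. Then descend in 100 to 200 nm steps if you need to be closer. This works best if the pad contributes little current. Make the dopamine fresh, since it oxidises quickly at neutral pH, and leave out ascorbate, which the fibre would also detect.

If you must find the tip by topography and can't tilt, try a 30 to 50 nm pipette, a setpoint of 0.2 to 0.3% if noise allows, a slow approach and 15 to 20 nm pixels around the blip. Use a spare pad, because even then you may only catch a pixel or two.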